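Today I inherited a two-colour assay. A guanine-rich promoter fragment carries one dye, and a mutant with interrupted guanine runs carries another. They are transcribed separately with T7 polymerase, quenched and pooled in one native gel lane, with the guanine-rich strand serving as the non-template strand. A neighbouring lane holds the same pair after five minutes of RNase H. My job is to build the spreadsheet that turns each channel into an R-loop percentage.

My first thought was to subtract treated from untreated, but that assumes both constructs digest equally well. The original fragment's displaced strand may form a stable quadruplex, and such R-loops can outlast gentle digestion, particularly when the quadruplex loops are short. Subtraction could count the mutant fairly while shortchanging its partner. Sharing a lane cannot cancel that bias.

For each directly excited dye, the spreadsheet should therefore add both R-loop bands in the undigested lane, divide by that channel's whole-lane signal and multiply by 100.

Before trusting those cells, I need three controls. Both shifts should disappear when ITP and GMP replace GTP. Only the upper should disappear with 7-deaza-GTP and GMP. Finally, untranscribed DNA folded in KCl and PEG-200 should give a quadruplex-only marker well below both. If these disagree, I will test the surviving band for labelled RNA.

Other groups report mixed findings on resistance. I will check ours by running digestion time courses at 25 °C and 37 °C beside that marker, and give survival its own column.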